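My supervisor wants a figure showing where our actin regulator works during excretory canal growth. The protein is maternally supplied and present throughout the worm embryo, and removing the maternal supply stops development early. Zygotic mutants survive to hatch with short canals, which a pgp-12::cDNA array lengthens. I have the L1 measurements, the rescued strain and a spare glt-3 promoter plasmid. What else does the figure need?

These canals grew before hatching, when pgp-12 reporters are also active in other tissues. Switching to glt-3 would repeat that weakness. So far, I can only say the rescue is consistent with autonomy. The extra expression is poorly characterized, so I will first follow our fragment's reporter through whole embryos at comparable copy number.

For a cleaner rescue, I will clone the 785 bp upstream of the T28H11.8 start codon and verify its pattern. Expression becomes visible at threefold, possibly after lumen initiation, so neither failed rescue nor leftover lumen after depletion would rule out a role in this cell.

I will also drive ZIF-1 from it against an endogenous ZF1 tag, which removes maternal protein too. Our protein is needed early, just when native ZIF-1 would destroy it in somatic cells, so I will build everything in zif-1(gk117). Tag-only animals without the driver must hatch with normal canals, as must driver-only animals. Finally, I will check that loss spares neighboring cells and put the tag over a null. Worse canals would suggest incomplete depletion.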